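Blood tests for troponin are meant to reveal heart damage. Yet in mice that sicken days after a toxic dose, the marker can peak and disappear while they still look well, probably because leakage subsides and clearance is quick.

Geneticists meet a similar difficulty after deleting a gene that mouse sperm precursors need. The deficient cells die, so a delayed census finds mainly unaffected ones and understates the deletion. Both investigators arrive after the evidence has faded.

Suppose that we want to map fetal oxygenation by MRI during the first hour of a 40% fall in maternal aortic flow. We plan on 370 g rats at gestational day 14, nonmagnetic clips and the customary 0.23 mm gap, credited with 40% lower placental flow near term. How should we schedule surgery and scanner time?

The schedule relies on a late measurement to describe an early event, although recovery tends to shrink whatever is measured late. Near-term flow resembles the normalised blood test, with compensation probably doing the erasing. We would scan severe deprivation and call it moderate. Since placental and aortic flow also differ, we must measure in the aorta itself.

The available data, though scant, show that 0.23 mm cuts distal aortic flow by about 85% at once. So schedule calibration surgery first. Start near 0.43 mm, recording with a downstream transit-time probe for ten minutes before clipping and five after. Adjust towards 0.38 or 0.48 mm, and book the scanner once the reduction is 35–40%.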